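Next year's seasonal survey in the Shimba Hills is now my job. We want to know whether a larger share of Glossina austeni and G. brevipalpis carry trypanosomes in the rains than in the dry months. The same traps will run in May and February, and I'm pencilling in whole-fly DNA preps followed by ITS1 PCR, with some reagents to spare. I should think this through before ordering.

Suppose the flies feed more often on infected animals in one season. Whole-fly positives could rise without any rise in established infection, since merely ingested trypanosomes also amplify. I should expect an infected meal to show for as long as eight days in the abdomen, against roughly a day in the head. I'll therefore extract the head plus proboscis in both seasons, which covers T. vivax, T. congolense and T. brucei.

Those timings come from practical experience, so the spare reagents can go on a check. I'll note visible blood at collection, keep all abdomens, and test some alongside their own heads. If abdomen-only positives concentrate in fed flies while head positives don't, I'll stay with heads. If head positives follow feeding too, I'll drop freshly fed flies from both seasons. If abdomen-only positives are frequent in fed and unfed flies alike, we'll dissect fresh midguts.

I'll order a blade and dish for every fly and compare the seasons, within each fly species, by the proportion with detectable trypanosome DNA.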